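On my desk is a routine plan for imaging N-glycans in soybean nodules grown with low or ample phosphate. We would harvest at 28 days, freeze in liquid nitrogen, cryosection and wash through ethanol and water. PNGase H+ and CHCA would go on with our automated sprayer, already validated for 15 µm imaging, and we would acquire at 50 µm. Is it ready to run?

Smearing by the spray is what people generally ask about, but ours is validated for finer pixels than these. I am less comfortable with sending tissue through several baths when its proteins have never been immobilised. A molecule has to survive those baths and still be open to digestion afterwards, and an unfixed one may fail on either count. Both phosphate groups could then read near zero, hiding any real difference and using up the harvest.

For soybean nodules, cryosections can give no usable N-glycan signal, whereas fixed tissue gives some twenty to thirty compositions. Loss or inaccessibility is the probable cause, though neither is proven, and the picture across labs is mixed.

So it isn't ready. Freezing at harvest can stay, but I'm adding 24 hours in 10% formalin and paraffin embedding. Both groups go on one slide at 7 µm, to be dewaxed, rehydrated and steamed for half an hour in citraconic buffer near pH 3. I'm writing "dry directly, no water exchange" beside that step, because PNGase H+ works best around pH 2.6. Before committing the harvest, I'll compare one fixed and one frozen pilot section for xylosylated and core-fucosylated glycans.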